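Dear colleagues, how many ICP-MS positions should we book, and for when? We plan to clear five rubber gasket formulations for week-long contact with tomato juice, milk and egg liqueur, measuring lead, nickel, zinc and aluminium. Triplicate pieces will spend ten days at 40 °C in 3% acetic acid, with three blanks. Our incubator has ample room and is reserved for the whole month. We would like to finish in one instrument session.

Incubator time is normally the bottleneck in these schedules, but your reservation takes care of it.

Before counting tubes, though, we should examine the assumption that passing one supposedly extreme test implies passing all the others. Solvents don't lie on a single scale of strength, and which extracts most can change with both the substance sought and the recipe of the solid.

Your eighteen tubes would answer for tomato juice only. For milk and liqueur they could understate lead or nickel enough to clear an unsuitable gasket. Some elastomers pass comfortably in acid and fail in 50% ethanol, perhaps because it removes metals associated with organic additives. Discovering the omission afterwards would cost another ten days and a second session.

Book 36 positions, plus calibration and quality controls. Acid can't be counted on as the worst case, so you need fifteen pieces and three blanks in acid, and the same again in 50% ethanol, all started together at 2 mL per cm². Allow a preparation day after the soak, and book us for the day following. Spike the extracts with ruthenium and dilute them tenfold in 3.5% nitric acid. Drive off the ethanol by sonicating at 70 °C for 90 minutes, then restore the volume. We will report both liquids and assess each element on its higher value.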